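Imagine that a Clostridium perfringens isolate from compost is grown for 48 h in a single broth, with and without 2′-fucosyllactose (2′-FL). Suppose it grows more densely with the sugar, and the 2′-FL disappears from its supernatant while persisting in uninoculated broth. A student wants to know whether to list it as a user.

C. perfringens can leave 2′-FL largely untouched in Reinforced Clostridial Medium (RCM) yet consume it in yeast-Casitone (YC) medium.

**When does that matter?** It matters for RCM negatives, which need retesting in YC with sugar loss measured.

**When would a GH95 fucosidase gene justify still more media?** It would mainly when a persistent negative has an intact gene plus either a secretion signal or a fucosyllactose transporter, so check both.

**Does this isolate need that work?** No. Depletion with extra growth demonstrates use. List it as a user in this broth.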